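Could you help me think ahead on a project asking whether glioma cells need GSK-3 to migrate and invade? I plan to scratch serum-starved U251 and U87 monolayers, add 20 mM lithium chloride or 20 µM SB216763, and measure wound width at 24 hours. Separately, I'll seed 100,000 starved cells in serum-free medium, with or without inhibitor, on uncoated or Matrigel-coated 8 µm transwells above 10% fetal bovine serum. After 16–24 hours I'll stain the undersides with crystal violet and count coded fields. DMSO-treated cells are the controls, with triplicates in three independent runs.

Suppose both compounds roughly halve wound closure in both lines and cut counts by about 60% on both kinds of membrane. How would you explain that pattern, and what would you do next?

A cell counted beneath a transwell has to survive, settle, attach, cross any matrix, squeeze through a pore and stay attached during staining. Missing cells could therefore be dead, floating, still on top or lost into the lower chamber.

Death or poor attachment would have to remove about 60% of the cells to explain the counts alone. These are conventional inhibitor concentrations, and a day's exposure is more likely to slow these robust lines than to kill most of them. The scratch also starts with cells already attached, so failed settling cannot explain it, and loss on that scale would leave visibly ragged monolayers. A modest contribution is possible, but a dominant one is unlikely.

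Cells can also multiply before being counted, and lithium can slow division. Yet a 60% deficit would require controls to expand 2.5-fold while treated cells stood still. That is implausible for starved cells within 24 hours, even once they reach serum.

The last question is where the cells are held up. Coated membranes demand both movement and matrix penetration, whereas uncoated ones demand movement alone. Counts fall to 40% on both, so invasion relative to migration is 0.4/0.4, or unchanged. Matrigel reveals no additional defect.

The likeliest explanation is that GSK-3 activity supports general cell motility, and that invasion falls because the cells move less. Agreement between two unrelated inhibitors, two lines and two assay formats supports that reading, although it gives no evidence of a separate role in matrix degradation. The next step is to confirm the target by knocking down GSK-3α and GSK-3β separately and together, with β-catenin accumulation or reduced glycogen synthase phosphorylation confirming drug action. Time-lapse tracking with a washout would then show whether speed or direction is affected, and a parallel count of live, attached cells would quantify any small loss. Spheroid invasion would extend the finding to three dimensions.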